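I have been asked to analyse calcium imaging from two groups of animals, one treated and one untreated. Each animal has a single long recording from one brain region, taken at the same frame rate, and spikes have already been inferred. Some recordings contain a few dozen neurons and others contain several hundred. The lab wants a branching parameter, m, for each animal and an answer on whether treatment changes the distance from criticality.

The fit itself is easy. I sum spikes per frame, regress A(t+k) on A(t), and fit the slopes to b·m^k over common lags, checking for drift.

Can I keep every neuron? Multistep regression forgives randomly missed spikes, but I have the same cells throughout, summed into slow frames. That combination can drag m down, badly below about 100 neurons. Whichever group yielded fewer cells could look less critical for that reason alone.

So I first need each animal's curve of m against neuron count, built from many random subsets. If the curves are flat throughout, matching is unnecessary. Otherwise, with group labels hidden, I will pick one count where they level off and average repeated draws there. I expect 125 or more, though that guide rests on one model.

Cutting everyone to a few dozen will not do, since the bias also varies with true m. I will exclude the small recordings, report exclusions by group, and call my estimates probable lower bounds. Matching has not itself been validated, so I will also try other counts, including one that restores those animals.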